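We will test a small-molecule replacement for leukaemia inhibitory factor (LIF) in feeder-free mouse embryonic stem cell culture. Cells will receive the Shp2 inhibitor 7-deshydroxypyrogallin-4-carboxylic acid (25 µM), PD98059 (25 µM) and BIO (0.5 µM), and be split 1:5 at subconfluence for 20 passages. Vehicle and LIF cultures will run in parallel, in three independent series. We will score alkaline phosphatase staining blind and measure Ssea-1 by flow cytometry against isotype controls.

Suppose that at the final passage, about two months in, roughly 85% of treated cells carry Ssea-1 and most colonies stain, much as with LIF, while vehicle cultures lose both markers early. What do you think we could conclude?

I first wonder whether the cells could simply be poisoned or arrested, retaining markers they already had. But twenty 1:5 splits require about 10¹⁴-fold expansion, or 46 doublings in two months, roughly one every 31 hours. Arrested cells would have been diluted away within a few passages. Some slowing is possible, but it cannot explain this result.

Next I ask whether anything else could supply the signal. The solvent, medium and culture surface are shared with the vehicle cultures, which lose both markers, so they are not sufficient. BIO is coloured, but at 0.5 µM, followed by washing, it is very unlikely to mimic both an enzyme stain and antibody binding above isotype.

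I also consider what each inhibitor contributes. PD98059 and BIO inhibit MEK and GSK3, a pairing that can itself support self-renewal, so the Shp2 inhibitor could be dispensable. That limits the mechanistic claim without undermining the test of the mixture.

I would conclude that the three-compound cocktail replaces LIF in sustaining long-term, feeder-free growth of cells that remain undifferentiated by these two markers. To credit the Shp2 inhibitor, I would need a PD98059 plus BIO arm. To claim full pluripotency, I would want a normal karyotype and three-germ-layer differentiation or chimaera contribution after withdrawing the compounds.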